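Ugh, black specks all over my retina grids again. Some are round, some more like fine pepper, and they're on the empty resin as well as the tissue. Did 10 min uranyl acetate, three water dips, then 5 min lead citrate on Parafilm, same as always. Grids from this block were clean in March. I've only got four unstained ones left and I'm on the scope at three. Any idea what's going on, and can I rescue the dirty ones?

It's most likely lead carbonate from ageing lead citrate or CO2 exposure, and you can often rescue the grids. Lead gives both round deposits and pepper, and specks on empty resin from a previously clean block point to staining. Next I'd suspect dirty water or uranyl carried into the lead, as three dips is a light wash. Precipitated uranyl is less likely and usually looks like needles.

Hold back the four unstained grids and try this:

1. Float one dirty grid on 10% acetic acid for about a minute, rinse well and dry. Check it before treating the rest, as acid can damage sections. It also removes contrast, so expect to restain.
2. Get fresh lead citrate, or borrow some that worked this week. Reject anything cloudy. Spin both stains for five minutes at full microfuge speed and draw from the top, or filter at 0.22 µm.
3. Boil some ultrapure water now and cool it covered for CO2-free rinses.
4. If you can get ten minutes on the scope beforehand, compare blank coated grids given water only, uranyl only, lead only and the full sequence, using the new solutions. Specks on all four implicate water, specks with one stain implicate that bottle, and specks only after both mean carryover.
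5. Restain the rescued grid with uranyl for ten minutes, then give it twenty dips in each of three beakers of water. Use lead for two to three minutes in a covered dish with NaOH pellets, and avoid breathing over it. Rinse in 0.02 M NaOH, then three changes of water.
6. If it's clean, do the other dirty grids and one unstained one. If you can't check before three, bring just one rescued and one newly stained grid alongside the rest.

Should specks persist, skip the lead and image a uranyl-only grid with a smaller objective aperture. Osmicated retina often has enough contrast that way to save the session.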